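A plant chemist would naturally assume that melon sprouts picked at the same visible stage can be pooled. Yet those ready a week apart can respond quite differently to salt, and mixing them dilutes a change confined to one harvest.

In the chinchilla ear, an electrode does the pooling. It sums currents from many sound-sensing cells, and where these oscillate out of step, strong responses nearly cancel. Neither total describes its contributors faithfully.

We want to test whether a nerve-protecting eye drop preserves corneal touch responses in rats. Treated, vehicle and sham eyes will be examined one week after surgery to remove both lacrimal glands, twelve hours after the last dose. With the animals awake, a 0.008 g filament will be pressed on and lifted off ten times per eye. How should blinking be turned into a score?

Each application contains two events whose responses need not agree.

| System | Parts | Effect of merging |
|---|---|---|
| Sprouts | Early and late harvests | Dilution |
| Ear | Opposed currents | Cancellation |
| Cornea | Pressure and release blinks | Possible reversal |

The reversal is particular to these eyes. At one week they can blink less during pressure yet often on release, appearing hypersensitive overall. Pooling could conceal the very deficit that the drop should prevent.

Film the tip and lids, and keep the hold constant. Judge the drop by the percentage of presses with closure beginning during contact. Score new closures immediately after lift-off separately, and also report release-only and combined percentages for every group.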